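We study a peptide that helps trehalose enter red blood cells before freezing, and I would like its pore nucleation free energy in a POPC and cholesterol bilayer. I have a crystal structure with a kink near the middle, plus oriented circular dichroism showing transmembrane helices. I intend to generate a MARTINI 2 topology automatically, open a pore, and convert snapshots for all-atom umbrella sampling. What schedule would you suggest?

These profiles are produced in two stages: peptides arrange themselves over coarse-grained microseconds, and atomistic nanoseconds then sample whatever arrangement resulted. Your topology therefore deserves attention first. If the automatic assignment marks even one residue as a turn, peptides can lodge in the pore doubled over. They stay that way after conversion and can inflate the cost by tens of kJ/mol without any visible drift.

Override the assignment with one unbroken helix, unless you learn that the peptide bends sharply within pores.

Adsorb the peptides on one leaflet. Over 50 ns, pull the nucleation coordinate, the smoothed fraction of transmembrane cylinder slices holding water or phosphates, to 0.7. Wait 5 µs, which matters especially with cholesterol. If no peptide lines the defect, restart 0.025 higher. Continue to 1 in 0.1 increments of 500 ns each. Give each window 500 ns before conversion and 50 ns afterward, discarding the first 10.

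Other groups report mixed outcomes, so tally spanning and doubled-over peptides at both resolutions. If affordable, run the kinked topology as a separately reported check.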